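**When one substitution is insufficient**

An immunologist would naturally assume that mutating a known receptor contact on HLA-A2, a protein that displays peptides, prevents T cells from responding. Yet activation can persist, probably because receptors differ in their contacts and the cells need little stimulation. A favourable assay can make an impaired molecule look competent.

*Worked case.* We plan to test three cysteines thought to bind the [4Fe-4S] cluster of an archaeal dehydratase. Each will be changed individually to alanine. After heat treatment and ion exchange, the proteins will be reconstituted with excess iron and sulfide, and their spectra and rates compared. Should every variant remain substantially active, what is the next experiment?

Again, one contact is removed and function is judged under forgiving conditions, where partial damage is easily missed. The cysteine corresponds to the receptor contact, while generous cluster loading could conceal weakness as the T cell's sensitivity does. Real ligands might then be rejected.

For this dehydratase, that is only a suspicion, as many iron-sulfur enzymes cannot tolerate one substitution. However, a sulfur insertase lacking one of three ligands can display almost full absorbance and roughly two-thirds activity, probably through refilling during reconstitution.

The immunologist can try a different single change, but here the next step is to combine them. Prepare all pairwise doubles and the triple, and verify folding. Measure every protein's A410/A280 directly after purification, with matched air exposure, and again after identical reconstitution and desalting. If loading masks the defect, singles should look worse beforehand, and activity at equal protein amounts should decline through the doubles to the triple, the candidate cluster-free control.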